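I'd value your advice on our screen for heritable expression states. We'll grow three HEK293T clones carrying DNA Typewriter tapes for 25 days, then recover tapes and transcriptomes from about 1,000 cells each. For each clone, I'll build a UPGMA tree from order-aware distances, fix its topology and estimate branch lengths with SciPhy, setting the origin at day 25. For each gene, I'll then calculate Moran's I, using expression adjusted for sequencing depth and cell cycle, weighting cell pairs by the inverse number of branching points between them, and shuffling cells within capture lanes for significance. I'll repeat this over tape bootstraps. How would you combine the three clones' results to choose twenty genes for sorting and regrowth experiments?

The SciPhy step does not affect your ranking as described. Your weights count branching points, and you fix the topology beforehand, so estimating branch lengths leaves every Moran's I unchanged. Repeating that fit over bootstraps could consume considerable computing time without changing a single candidate.

The rest handles several likely artifacts. Adjusting for depth and cell cycle reduces resemblance from those sources, shuffling within lanes guards against capture effects, and tape bootstraps show whether a score rests on fragile branches. Tape saturation could blur recent relationships, but that should mostly cost you sensitivity.

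My larger concern is that relatives share chromosomes as well as expression states. HEK293T is karyotypically unstable, and a gain or loss early in 25 days of growth could shift expression throughout a clade. That would give a high, bootstrap-stable Moran's I, and the difference would also survive sorting and regrowth, so your validation could appear to confirm it. I cannot tell how common this will be in your clones. Agreement between them helps, although the same unstable regions can change repeatedly. The useful distinction is that dosage changes tend to move neighboring genes together in the same cells.

I would drop SciPhy from the screen and analyze each clone separately. Rank adequately expressed genes by their median Moran's I across bootstraps, then average the three percentile ranks, requiring a false discovery rate below 5% in at least two clones. Before choosing, infer broad copy-number profiles from the transcriptomes and set aside genes whose lineage signal disappears after adjusting for their chromosomal neighborhood, leaving the gene itself out of that estimate. This will miss small genetic changes, so the survivors remain candidates for nongenetic inheritance. Take the top twenty that you can sort in live cells into the regrowth experiments.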